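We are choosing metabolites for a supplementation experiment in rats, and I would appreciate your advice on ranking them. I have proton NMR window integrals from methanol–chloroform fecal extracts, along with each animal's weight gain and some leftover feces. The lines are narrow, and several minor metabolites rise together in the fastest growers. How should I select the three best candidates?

Check the baselines before ranking. Broad background at 1–5 ppm can inflate weak integrals together, even with narrow lines, and normalization cannot remove it. If overlaid baselines diverge, remeasure everything after 3 kDa ultrafiltration. Alternatively, subtract from each point the minimum within ±W, then zero the signal-free first sixteenth by subtracting its mean throughout. Starting at 175 Hz, tune one W against ultrafiltered aliquots from fast and slow growers. Reintegrate away from water, and rank associations that persist at nearby widths and in filtrates. Confirm finalists by standard addition, because the correction's accuracy is unproven.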